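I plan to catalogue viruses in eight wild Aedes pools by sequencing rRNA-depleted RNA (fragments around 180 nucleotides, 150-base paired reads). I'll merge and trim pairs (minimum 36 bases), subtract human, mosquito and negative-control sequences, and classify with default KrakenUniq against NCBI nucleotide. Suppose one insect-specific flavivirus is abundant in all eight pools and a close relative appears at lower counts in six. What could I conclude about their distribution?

Let's follow the abundant virus through our steps. Fragmenting and trimming leave some reads with only a few 31-base k-mers. Those shared between database species go to their common ancestor, so conservation alone is handled sensibly. But our wild strain isn't the reference. Wherever it differs from its own reference and matches the relative, we get apparently specific hits, and default classification needs very little evidence. At an illustrative 5% divergence, only about a fifth of 31-mers survive intact. Misassigning even 1% of 100,000 reads would give us 1,000 reads of a phantom relative, disappearing in pools with lower loads. That closely fits our pattern.

Subtraction won't remove this, because the reads are viral and should be absent from clean controls. It could also leave transcripts of flavivirus fragments integrated in wild Aedes genomes, although these would give patchy coverage and are unlikely to explain an abundant, complete genome.

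We can provisionally place one flavivirus in all eight pools, but the relative's six detections are most likely spillover from it. We should assemble the dominant genome and map reads competitively against it and the relative. Counts tracking the dominant virus, with few unique k-mers in small patches, indicate misassignment. We should report a second virus only where distinct sequence spans much of its genome or specific RT-PCR with sequencing confirms it.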